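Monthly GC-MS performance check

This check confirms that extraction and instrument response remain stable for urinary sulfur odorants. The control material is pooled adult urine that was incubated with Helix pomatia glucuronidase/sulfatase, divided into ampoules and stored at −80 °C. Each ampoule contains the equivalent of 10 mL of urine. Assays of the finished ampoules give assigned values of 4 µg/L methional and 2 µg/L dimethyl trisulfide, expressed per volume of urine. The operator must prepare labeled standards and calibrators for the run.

1. Confirm what the assigned values describe. Snail enzyme treatment can lift both odorants tenfold or more even though they lack obvious conjugation sites, so spikes based on untreated urine come out too small. These values were measured on the finished digest and already include that rise. Use them as written.

2. Multiply each value by the urine volume. This gives 40 ng of labeled methional and 20 ng of labeled dimethyl trisulfide per ampoule, placing both near 1:1. A further multiplier would overspike the control.

3. Thaw the ampoule sealed, then open it and add the standards promptly. This limits volatile losses before the labels can compensate for them.

4. Stir with dichloromethane for 30 minutes and isolate by solvent-assisted flavor evaporation. Following the routine workup makes the check representative of real samples.

5. Run the normal calibrators, from 1:5 to 5:1 analyte to standard. They bracket the expected result comfortably.

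6. Plot both results on the control chart. Investigate any value outside its limits before running samples, since it may signal a fault in the standards, extraction or instrument.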